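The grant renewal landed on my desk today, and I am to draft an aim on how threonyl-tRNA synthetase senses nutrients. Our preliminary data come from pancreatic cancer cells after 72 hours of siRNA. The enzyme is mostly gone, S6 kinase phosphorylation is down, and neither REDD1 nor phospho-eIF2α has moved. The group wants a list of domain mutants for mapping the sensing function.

Those mutants presuppose a sensing function, yet synthesis could be down by two thirds behind these blots. Neither marker measures a rate. First I need acid-precipitable [³⁵S]methionine/cysteine incorporation per cell at 72 hours, relative to non-targeting siRNA, with cycloheximide background subtracted from both. If it falls, I will bracket that deficit with cycloheximide for the whole 72 hours, refreshing drug and medium daily, and confirm with lactimidomycin. If phospho/total S6 kinase drops too, reduced translation could explain our result. I will make the mapping conditional on that test.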